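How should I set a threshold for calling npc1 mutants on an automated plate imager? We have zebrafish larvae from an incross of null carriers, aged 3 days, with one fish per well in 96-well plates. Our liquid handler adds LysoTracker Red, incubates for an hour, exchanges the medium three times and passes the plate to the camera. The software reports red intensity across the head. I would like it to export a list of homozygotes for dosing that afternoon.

Mutants and siblings load almost equally with this dye, but mutants keep it in their olfactory placodes for hours after the siblings begin to fade. Your camera currently sees them when they are most alike. Since siblings are three times as common, even modest overlap puts many on the list, where they could later pass for drug responders. Adjusting the cutoff cannot remove that overlap. Schedule a two-hour hold in dye-free medium before imaging.

1. Reserve wells on each plate for known wild types, and wash all larvae twice with egg water.
2. Load with 1 µM LysoTracker Red DND-99 for 60 minutes, shielded from light.
3. Perform your three exchanges, making sure they really remove the staining solution. Residual volume in small wells can carry dye over.
4. Park the plate in a dark incubator at 28.5°C for 120 minutes. Extra wash cycles cannot substitute for this time. Offset the plates so that each gets an equal hold.
5. Add tricaine to 0.16 mg/ml and image with fixed, nonsaturating settings. Measure the two placodes just anterior to the eyes, since averaging the whole head dilutes their signal. Flag wells where they are hidden.
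6. Inspect the control wells first. If their placodes are still bright, refresh the medium and image later.
7. Export the wells that remain well above the faded controls, and wash out the anesthetic before dosing.

Expect to call about one in four incross larvae. A much longer list points to insufficient washout.

This approach has not been widely validated, so calibrate it on your instrument. Image a trial plate after one, two and three hours, then genotype every fish. For each time and cutoff, calculate the fraction of calls that are true mutants and the fraction of all mutants captured. Choose settings that keep the first high while supplying enough animals, and continue to genotype apparent rescues.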